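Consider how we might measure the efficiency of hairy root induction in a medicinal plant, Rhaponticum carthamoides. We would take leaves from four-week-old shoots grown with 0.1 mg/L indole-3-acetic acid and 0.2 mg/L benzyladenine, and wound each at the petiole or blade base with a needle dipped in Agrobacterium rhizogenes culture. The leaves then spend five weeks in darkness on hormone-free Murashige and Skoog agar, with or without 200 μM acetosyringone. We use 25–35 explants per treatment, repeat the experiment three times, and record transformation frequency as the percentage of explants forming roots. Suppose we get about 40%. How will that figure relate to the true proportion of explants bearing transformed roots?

The score counts any root, so I first wonder how often these leaves would root without receiving T-DNA. Wounded petioles of some species do so readily, and darkness can help. With roughly 90 explants per treatment, 40% means about 36 rooted leaves, with sampling uncertainty of about ten percentage points. To bring the true figure down to 30%, ordinary roots would have to appear on about one in seven of the remaining leaves.

What would drive that? The shoots received only about 0.6 μM indole-3-acetic acid, which is degraded by light and metabolism over days to weeks. After four weeks, little should remain to carry over. Against it stands about 0.9 μM benzyladenine, which is more persistent and tends to inhibit rooting. The detached leaves then lose their supply of auxin from the shoot and receive none from the medium. They still make some themselves, but a needle wound is a brief stimulus, whereas integrated rol genes keep acting throughout the five weeks. I would expect background rooting of zero to a few percent, though that is a rough judgement for this species. Even 5% would only lower the true figure to about 37%.

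Could the timing hide transformed roots? Hairy roots usually emerge within one to four weeks, so five should capture most. Bacterial overgrowth could kill explants, and I would suppress it if it appeared, but that would lower the actual yield without making the count misrepresent it.

I therefore expect 40% to be close to the true proportion of explants bearing transformed roots, perhaps a few points high. Leaves wounded with a sterile needle would confirm the low background. Sustained, branching growth of excised roots without hormones, together with rolB or rolC PCR and a negative vir gene test for residual bacteria, would confirm the lines kept.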